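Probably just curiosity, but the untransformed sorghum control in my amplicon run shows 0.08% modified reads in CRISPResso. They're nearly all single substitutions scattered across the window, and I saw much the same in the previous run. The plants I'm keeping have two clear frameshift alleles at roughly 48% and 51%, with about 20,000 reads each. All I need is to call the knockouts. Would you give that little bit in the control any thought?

No, that is ordinary background. Scattered single substitutions at 0.08% are what PCR and sequencing errors look like, and seeing the same in two runs fits that. Real editing, or contamination from an edited sample, would usually appear as recurring indels at the cut site.

Two frameshift alleles at 48% and 51% of about 20,000 reads make a clear biallelic call, so go ahead and score those plants as knockouts. If you'd like a tidier report, set CRISPResso to ignore substitutions for all samples. Record the exact two alleles in each plant so that you can follow them in the progeny.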